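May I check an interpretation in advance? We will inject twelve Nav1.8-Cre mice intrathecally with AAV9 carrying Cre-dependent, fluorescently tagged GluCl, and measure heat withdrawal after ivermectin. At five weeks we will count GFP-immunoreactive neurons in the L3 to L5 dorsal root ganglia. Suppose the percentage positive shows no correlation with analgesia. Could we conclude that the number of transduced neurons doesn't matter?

One axis of your plot comes from classifying cells by a signal that may hardly clear background. In that range, small shifts in staining or threshold move many cells across the line. The resulting error scrambles the ranking of animals, which flattens a real relationship.

Your GFP counts are that axis. Delivered this way, tagged GluCl can be too scarce per neuron to score reliably even after immunostaining, probably because the fusion accumulates less than free GFP. Counts would probably run low by an unknown amount, so a flat plot could not justify your conclusion.

Make in situ hybridisation for the tag's mRNA your primary measure, and order the probes before culling. Prepare RNase-free cryosections, apply an eGFP probe with amplification, and costain neurons. Define positives as exceeding the mean of negative-probe sections by more than two standard deviations, and sample roughly 300 neurons or more per animal. Measure leak in Cre-negative mice receiving the same viruses. Then plot analgesia against that fraction, describing it as neurons with mRNA for either subunit, since it doesn't establish functional channels.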